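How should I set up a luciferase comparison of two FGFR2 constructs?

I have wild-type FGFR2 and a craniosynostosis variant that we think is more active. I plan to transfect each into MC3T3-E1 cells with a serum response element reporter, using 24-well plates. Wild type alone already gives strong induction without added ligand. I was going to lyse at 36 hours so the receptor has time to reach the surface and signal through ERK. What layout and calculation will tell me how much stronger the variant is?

Best answer: Change your harvest to about 9 hours after adding the transfection mix. Your wild type is already a strong activator, and as receptor accumulates, both constructs may drive the response as high as it can go. By 24 hours, let alone 36, a variant three times as active can look ordinary. Trafficking and a kinase cascade do not by themselves require such a long wait.

1. Transfect replicate wells with 100 ng of reporter plus 100 ng of wild type, variant or a neutral plasmid. Include matching wells for immunoblotting, and lyse all of these at 9 hours. If you can afford only one run, do this one.

2. With spare material, add a 24-hour series at about 6, 12, 25, 50 and 100 ng of receptor plasmid, continuing until the response plateaus. Hold reporter constant and top up to the same total DNA with neutral plasmid. Simply halving your usual dose may leave both receptors at the ceiling.

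3. Calculate fold induction as receptor signal divided by neutral-control signal at the same time. Relative activity is variant induction divided by wild-type induction. Keep every dose and time separate, since averaging in plateau values drags the answer toward one.

4. Use conditions where both constructs clearly exceed the control and still rise with more DNA or time. Move somewhat later if the signals are near baseline. Move earlier or use less plasmid if the curves flatten and merge.

5. Confirm equal receptor abundance by blot at that exact time and dose.

6. Report each ratio with its conditions. A gap seen early and at low doses that closes at high doses supports greater potency. A tie on the plateau cannot establish equal activity.

The evidence for 9 hours specifically is narrow, and some cell lines preserve a difference at 24 hours. Repeat step 4 whenever you change cells or reporter.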